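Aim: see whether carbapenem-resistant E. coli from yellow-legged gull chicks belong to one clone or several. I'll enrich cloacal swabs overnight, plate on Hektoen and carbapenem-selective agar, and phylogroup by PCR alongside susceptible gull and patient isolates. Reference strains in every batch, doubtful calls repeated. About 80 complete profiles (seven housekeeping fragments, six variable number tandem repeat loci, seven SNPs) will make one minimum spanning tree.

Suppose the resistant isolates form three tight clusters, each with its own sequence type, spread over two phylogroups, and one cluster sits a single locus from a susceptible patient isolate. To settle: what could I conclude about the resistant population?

Let's imagine that we announce several clones and turn out to be wrong, even though every reference strain typed correctly. Where could that have happened?

We start at the tree. Tandem repeats change quickly and can converge on the same length, so mixing them with housekeeping genes can misplace the long branches. Could that split one clone into three? It would have to account for different sequence types and different phylogroups as well, and neither depends on the repeats. If we erase the six repeat loci, we still have three sequence types. We should avoid reading the deep branches as ancestry, but our question doesn't need them.

Next we go back to the enrichment broth, which the typing controls can't see. A fast-growing strain could crowd out others from the same swab, but that would hide lineages and make our count a minimum. A resistance plasmid could also move into a susceptible strain overnight. To explain our clusters, though, the new recipients would have to become common enough to be picked, and the same few genotypes would have to do so repeatedly. Provided each cluster includes several chicks, that is much less likely than the birds already carrying them.

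Finally we look at the patient isolate. One difference across twenty markers means a close relative at this resolution, but those markers sample very little of the genome, and widespread E. coli lineages turn up in many hosts without any recent contact.

So we can conclude that the resistant population is polyclonal, with at least three distinct lineages across two phylogroups, each fairly uniform at these markers. One is closely related to a susceptible human isolate, which doesn't establish transmission or its direction. Whether the three acquired resistance separately or share a mobile element would take sequencing of the resistance genes and their plasmids.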